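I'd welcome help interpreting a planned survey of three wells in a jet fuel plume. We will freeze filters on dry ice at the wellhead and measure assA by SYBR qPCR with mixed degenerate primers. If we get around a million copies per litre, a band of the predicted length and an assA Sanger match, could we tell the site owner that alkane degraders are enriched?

DNA decay in transit would be many people's first concern, but freezing on site covers that. Mine is that a varied product is being judged as a whole. Things that run together get attributed to the expected component. On some tubulin blots, a neighbouring protein carries the same modification, and including it makes weak enzyme mutants appear active.

Here, stray products from ribosomal or metabolic genes could swell your assA figure. Even clean groundwater can read as high as your supposed result, so you might present background as enrichment.

You couldn't make the claim yet. Neither band nor Sanger match excludes an inflated count, even one where most sequence types aren't demonstrably assA. Add uncontaminated wells from your site, and deep-sequence their products with your highest and lowest plume samples. Report enrichment only if the plume stays well above background once each sample's target read fraction is considered.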